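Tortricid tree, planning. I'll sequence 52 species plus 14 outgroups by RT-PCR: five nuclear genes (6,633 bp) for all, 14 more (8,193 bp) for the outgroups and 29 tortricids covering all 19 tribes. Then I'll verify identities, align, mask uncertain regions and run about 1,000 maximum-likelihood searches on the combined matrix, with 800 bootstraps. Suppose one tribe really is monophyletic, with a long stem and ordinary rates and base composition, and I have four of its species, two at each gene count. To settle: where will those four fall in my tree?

Suppose the finished tree split this tribe despite verified identities, clean alignments and converged searches. The first suspect would be the missing block, since two species lack about 55% of the matrix and bootstrapping would faithfully repeat any resulting bias.

Likelihood, however, sums over the possible states at missing sites, so shared absence is not counted as shared ancestry. Trouble requires too little overlapping information, or model errors that distort branch lengths enough to overwhelm it. Here all four species share 6,633 positions with each other and with every other taxon. As a rough illustration, a stem of just 0.01 substitutions per site would supply about 66 changes in those genes. Rate differences between the gene sets could distort branch lengths somewhat, but with a long stem and ordinary rates and composition, they are very unlikely to erase that signal.

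Working further back, a contaminant amplicon or paralogue could escape a specimen identity check. It would have to outweigh the other genes to pull a species across a long stem, which is unlikely for a single bad sequence and would usually be apparent in individual gene trees.

The four species should therefore form one clade, very probably with bootstrap support at or near 100%. Within it, they should be arranged by ancestry as far as the five shared genes resolve it, with no expected pairing by gene count. The tribe's position among other tribes depends on deeper branches and may be less certain.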